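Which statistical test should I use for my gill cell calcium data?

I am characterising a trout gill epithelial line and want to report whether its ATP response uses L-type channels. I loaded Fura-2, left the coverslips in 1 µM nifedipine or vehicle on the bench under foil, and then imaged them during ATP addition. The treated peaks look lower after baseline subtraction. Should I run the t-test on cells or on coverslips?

Use coverslips, but no test on these files can identify the channel. Nifedipine is capable of triggering its own Ca²⁺ signal in certain non-excitable cells, even at 1 µM. If that happened under your foil, you subtracted an inflated baseline or stimulated cells with depleted stores. Either looks like block. Support for the effect is thin, and you will have to find out whether gill cells show it.

Begin by depolarising with roughly 50 mM KCl, removing the same amount of NaCl. No response, followed by a healthy ATP response, argues against L-type channels. In that case, try Ca²⁺ removal and add-back to explore store-operated or TRP entry.

If KCl works, film a new coverslip continuously through two minutes of saline and five to ten of shielded nifedipine, with a matching vehicle run. Plot each cell's 340/380 ratio minus its saline average. A true increase sends 340 up and 380 down. If you see one, switch to a chemically unrelated blocker and screen that too. Run your statistics once a blocker leaves resting Ca²⁺ alone, and require it to reduce both responses.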